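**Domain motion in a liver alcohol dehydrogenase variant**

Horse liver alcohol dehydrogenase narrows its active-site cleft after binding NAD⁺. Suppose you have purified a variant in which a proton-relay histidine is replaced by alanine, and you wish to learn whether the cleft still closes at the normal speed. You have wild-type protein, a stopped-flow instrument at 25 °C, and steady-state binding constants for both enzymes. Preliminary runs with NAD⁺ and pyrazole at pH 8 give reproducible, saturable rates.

Above all, repeat the measurement with trapping ligands that differ in chemistry. Pyrazole must shed a proton and form an adduct after binding. A broken relay can slow this first-order chemistry, and no excess of pyrazole will compensate. Closure can then appear an order of magnitude too slow despite excellent fits. Include trifluoroethanol, which ionizes but forms no adduct, and caprate, which arrives as an anion. Any step ahead of trap binding must have identical constants with all three.

**Collect the traces.** Monitor tryptophan quenching with 295 nm excitation and 320–340 nm emission. Load enzyme in one syringe and NAD⁺ plus trap in the other. Start near 2 µM sites, 0.05–1 mM NAD⁺ and, for trifluoroethanol, 4–30 mm trap concentrations in millimolar units. Vary both ligands, and give wild type the same treatment.

**Fit the rates.** With A for NAD⁺ and L for trap, use

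k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]).

Remove the K_ia term if the data cannot define it. A simple hyperbola suffices when trap concentration makes no difference.

**Compare the enzymes.** Set k_lim and k_lim/K_A beside the wild-type values, trap by trap. A severe deficit with just one points to that ligand's chemistry. Agreement among traps vindicates the original assay.

**Time the proton.** Follow 10 µM phenol red at 559 nm in nearly unbuffered sodium sulfate under nitrogen. A slow, trap-specific rate that tracks proton release and climbs with pH indicates deprotonation of the ternary complex.

**Extract the constants.** Fit the fastest trap's full progress curves globally by numerical integration, assigning every enzyme species its own fluorescence factor. Take closing and reopening from this fit, since k_lim need not equal either. Confirm that the implied dissociation constants match your steady-state values, and reject mechanisms demanding very different closure constants for each trap.

Report the results as model-dependent. The analysis assumes that traps bind after closure, and even the quickest may be partly limiting. Experience with relay mutants is thin, so rely on these cross-checks for your own protein.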